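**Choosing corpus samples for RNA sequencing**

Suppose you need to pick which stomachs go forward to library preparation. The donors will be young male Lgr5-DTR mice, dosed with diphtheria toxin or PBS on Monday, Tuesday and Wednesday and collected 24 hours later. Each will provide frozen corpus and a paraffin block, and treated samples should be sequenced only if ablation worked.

1. Stain every block for gastric intrinsic factor (GIF). Selecting on low Lgr5 could exclude good samples, as that transcript can persist undiminished after chief cell loss.
2. Count vertical glands blind to avoid bias, and compute depletion as 1 − (GIF+ cells per gland ÷ control mean).
3. Inspect H&E sections to establish that the cells themselves are absent.
4. Before giving Lgr5 qPCR any weight, compare it with staining in three or more mice per group, because labs' experiences conflict.
5. Submit the controls and the GIF-depleted samples, including those with unchanged Lgr5.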